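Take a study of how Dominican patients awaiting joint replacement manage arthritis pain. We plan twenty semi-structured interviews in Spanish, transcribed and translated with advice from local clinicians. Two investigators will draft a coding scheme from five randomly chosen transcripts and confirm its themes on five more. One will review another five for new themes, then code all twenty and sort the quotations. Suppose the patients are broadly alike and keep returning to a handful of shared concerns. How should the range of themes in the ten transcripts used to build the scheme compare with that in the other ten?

The comparison depends on how quickly interviews stop yielding new concerns. As a rough guide, if patients raise themes independently, a concern voiced by half of them has a 0.1% chance of being absent from ten transcripts, and one voiced by 30% has about a 3% chance. A handful of shared concerns should therefore mostly surface within five interviews and almost certainly within ten. A concern voiced by only 10% is missed about 35% of the time, but random selection makes that equally likely in either half.

A single coder could assign quotations idiosyncratically or force new material into existing categories. To change this comparison, though, that person would have to overlook a whole recurring theme. That is unlikely when two investigators built the scheme and five further transcripts are read specifically for new themes. Disagreement over borderline quotations would shift the tallies much more than the range.

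You should expect essentially the same range of themes in both sets. The other ten will add examples, nuance and perhaps one or two uncommon subthemes, but probably no major theme. Your plan is adequate for describing these patients' shared concerns.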